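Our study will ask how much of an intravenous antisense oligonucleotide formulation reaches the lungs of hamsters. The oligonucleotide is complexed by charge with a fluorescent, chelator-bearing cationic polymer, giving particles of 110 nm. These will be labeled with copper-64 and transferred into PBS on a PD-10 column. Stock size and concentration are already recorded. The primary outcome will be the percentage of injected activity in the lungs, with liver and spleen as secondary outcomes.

**The injected material will be a filtrate.** Column exchange into PBS can itself aggregate electrostatic complexes to micron dimensions. Capillary trapping of those aggregates could raise our primary outcome, so neither stock size nor radiochemical purity will justify injecting the untreated pool.

**A nonradioactive run will qualify the process.** We will use the lowest chelator loading that labels efficiently and record dynamic light scattering after labeling, desalting and filtration. Acceptance requires one final population and a polydispersity index below about 0.3. Agarose electrophoresis must show free oligonucleotide with heparin and none without it. If the main population nears 200 nm, we will reformulate, because the membrane would remove the product itself.

**Each batch will follow the same sequence.**

1. We will condition the column with 25 mL PBS, apply the reaction and collect 0.2 mL fractions in PBS.
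2. We will combine about 1 mL from the overlapping fluorescence and radioactivity peaks.
3. We will filter this through sterile 0.22 µm PVDF.
4. We will determine the filtrate's activity per milliliter, its purity by thin-layer chromatography and its concentration against matching particle standards.
5. We will set each volume to dose per kilogram × hamster mass ÷ filtrate concentration, proceeding only if it is within our approved limit and provides countable activity.

**Calculations will use measurements made after filtration.** Organ uptake will equal 100 × organ activity ÷ net injected activity, corrected to a common time. Recovery will equal particle mass in the filtrate divided by that in the pool. Scattering percentages will not substitute for this, because they overweight large particles. For ordering material, we will assume about 80% filter recovery and twentyfold overall dilution.

**Interpretation will reflect the limited evidence.** Those assumptions come from a single siRNA platform and will be replaced with our own values. We will not claim that filtration lowered lung uptake without a direct comparison.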